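Many processes give their best output at moderate drive and deteriorate beyond it. In a liquid-nitrogen mill, the fastest impact rate can leave dried root coarser than a middling rate does, possibly because the magnetic field reverses before the impactor completes its stroke and so weakens each blow.

Likewise, a highly supersaturated solution meant to hasten tooth enamel regrowth can deposit disordered mineral, hiding the benefit of a peptide coating. Spontaneous precipitation probably outruns the orderly growth that the surface directs.

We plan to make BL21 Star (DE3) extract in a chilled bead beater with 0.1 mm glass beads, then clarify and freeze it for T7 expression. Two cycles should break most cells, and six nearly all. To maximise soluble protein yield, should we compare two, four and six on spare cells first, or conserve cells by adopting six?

- Cycle number matches impact rate and supersaturation.
- Extract activity matches fine powder and ordered enamel.
- Six cycles match the untested extreme.

Compare first, because six may cost activity. This is a suspicion for beads, since the evidence comes from sonication.

There, a later step also matters. After about 540 J/ml, this strain needs no warm run-off incubation, but after about 1,070 J/ml, run-off recovers lost activity. So cross cycle number with run-off. Split each clarified extract, freeze half, and give half an hour at 37°C and a second spin. Assay your target in triplicate, and choose the combination with the highest soluble yield.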